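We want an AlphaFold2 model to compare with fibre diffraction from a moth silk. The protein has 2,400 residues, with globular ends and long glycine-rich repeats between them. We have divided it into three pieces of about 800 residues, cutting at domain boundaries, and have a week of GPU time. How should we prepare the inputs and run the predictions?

Length is the usual worry, but your pieces are already below 1,000 residues with their domains intact. What matters more is that much of your query is built from very few kinds of residue. Searches designed to avoid chance resemblances may pass over such material, and whatever relies on them is left with little to work from.

ColabFold's default MMseqs2 search can leave silk repeats almost uncovered, probably for that reason, and AlphaFold2 then tends to return coil. You could wrongly decide that no related sequences exist, and have no fold to compare with your diffraction.

Search each piece with Jackhmmer against UniRef90, small BFD and MGnify, without masking, and merge the results. Try 50% minimum coverage and 20% minimum identity, easing coverage if homologues of the ends disappear. Count non-gap sequences per position alongside an MMseqs2 alignment, because the benefit is known from only one protein and you need to see that your repeats gained depth. Then predict five models with eight ensemble passes, which are distinct from recycles, and relax them with Amber. Simulate diffraction from any recurring topology and compare it with your measured pattern.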